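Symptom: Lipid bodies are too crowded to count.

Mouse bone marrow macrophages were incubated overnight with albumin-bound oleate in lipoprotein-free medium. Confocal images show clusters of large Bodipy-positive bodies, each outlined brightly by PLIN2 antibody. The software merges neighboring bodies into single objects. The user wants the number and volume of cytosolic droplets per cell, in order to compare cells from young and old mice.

Split the touching objects along their PLIN2 outlines, then count them as droplets. Place a seed in each Bodipy core, run a three-dimensional watershed with the PLIN2 signal as the boundary, and inspect several cells by eye. Keep the settings fixed across age groups. Report number and summed volume per cell, treating each mouse as a replicate. If a cluster cannot be separated, retain its volume and flag its count as uncertain.

Bright outlines call for more caution when macrophages have taken up LDL carrying cholesteryl hemisuccinate. PLIN2 can then encircle deposits that other evidence places in endolysosomes, and those deposits must be examined for a lysosomal membrane before being named. Laboratories have had mixed results with this effect, so anyone using that cargo should verify it with a LAMP-2 co-stain.

Here the lipid came from oleate on albumin, without lipoproteins. The fatty acid is built into triglyceride at the endoplasmic reticulum and needs no lysosomal digestion. The usual reading of PLIN2 holds, and no additional compartment stain is needed.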